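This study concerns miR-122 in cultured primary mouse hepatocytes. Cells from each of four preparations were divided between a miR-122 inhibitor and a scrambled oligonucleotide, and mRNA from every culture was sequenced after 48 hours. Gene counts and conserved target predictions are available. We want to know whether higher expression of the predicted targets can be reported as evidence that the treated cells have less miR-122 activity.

**Rationale.** Raised targets do not indicate scarcity when they are compared with other genes inside one profile, where the shift may reflect properties such as long, GC-poor 3′UTRs. Here every preparation has a scrambled control, so each gene is compared with itself and its baseline cancels. A selective rise can be read in the usual way, as lost repression.

**Analysis.** We will filter to expressed genes, normalise the counts, and estimate each gene's log fold change for inhibitor over control, with preparation as a blocking factor. A one-sided Wilcoxon rank sum test will ask whether conserved miR-122 targets rise more than expressed predicted targets lacking a miR-122 site. We will report the difference in median log fold change, both overall and for each preparation.

**Controls.** We will repeat the test with random sets of equal size and with unrelated seed families, excluding shared targets.

**Interpretation.** A consistent rise specific to miR-122 targets will be reported as reduced miR-122 activity. Purely translational effects will not be visible in these data.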